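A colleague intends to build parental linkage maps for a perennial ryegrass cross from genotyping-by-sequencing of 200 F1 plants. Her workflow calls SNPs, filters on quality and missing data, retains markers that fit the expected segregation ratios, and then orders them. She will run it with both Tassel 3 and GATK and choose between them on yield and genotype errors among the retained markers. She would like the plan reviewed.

The question for review is whether she will use any sites that her comparison leaves out. That matters when a whole SNP list is carried forward. In cassava, Tassel 3 can add a large excess of spurious SNPs at sites with very few heterozygotes, even though it is about as accurate as GATK at segregating markers. Anyone keeping such sites needs to count errors there too.

Her workflow, however, tests segregation before ordering. Markers segregating 1:1 or 1:2:1 are heterozygous in about half the progeny, so a site with only a scattering of heterozygotes fails, whichever program called it. The markers she compares are therefore the ones she will map, and auditing the rejected sites would not change her choice.

She should try a range of genotype quality cutoffs, as the two programs score on different scales, and compare errors at similar numbers of retained calls. The plan is sound, and she should go ahead with the caller that does better on those markers.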